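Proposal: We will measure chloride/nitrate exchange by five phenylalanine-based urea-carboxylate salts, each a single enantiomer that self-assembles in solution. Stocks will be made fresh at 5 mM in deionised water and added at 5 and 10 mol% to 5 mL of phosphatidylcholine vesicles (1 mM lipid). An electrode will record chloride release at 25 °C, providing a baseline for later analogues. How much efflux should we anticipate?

Review: The forecast is requested in terms of dose, but dose may not fully describe a substance that forms assemblies. Its condition in the stock can vary with solvent, and the measured activity may vary too.

The stock here is plain water, from which salts of this family can produce no significant electrode signal despite giving modest efflux from DMSO. The doses are also low, as 50% efflux generally takes more than 15 mol%. The baseline could therefore come out near zero and flatter any later analogue delivered differently. I would not promise that outcome. Other groups' results are mixed, and phenylalanine-based members show similar potency from DMSO and 95:5 water/ethanol in a pH-gradient assay, even though they aggregate in the latter. What separates these cases is not known.

Please establish the baseline with 5 mM stocks in neat DMSO, added undiluted to stirred vesicles. Begin at 100 µL and work upwards until matched blanks show solvent leakage. Test the solvent dependence by running representative salts from water and 95:5 water/ethanol at identical doses on a shared vesicle batch. Repeat any aqueous negative from DMSO, and tabulate stock solvent and concentration with every value.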